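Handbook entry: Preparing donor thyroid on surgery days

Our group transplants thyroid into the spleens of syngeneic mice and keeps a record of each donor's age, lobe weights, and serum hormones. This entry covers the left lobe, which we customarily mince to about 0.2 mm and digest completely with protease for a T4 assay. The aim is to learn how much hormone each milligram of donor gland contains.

Fine mincing endangers thyroid that must survive in the spleen, where perfusion returns in about two days and 0.7 mm pieces through a 20G needle are preferred. Laboratories report mixed results, so check that size in a pilot when grafting. This lobe is digested, so proceed as usual.

1. Weigh the lobe first, because cutting loses fluid.
2. Mince it finely, because exposed surface speeds digestion.
3. Rinse everything into the tube, because escaped colloid contains hormone.
4. Digest, assay, and divide total T4 by lobe weight, so that donors are comparable.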